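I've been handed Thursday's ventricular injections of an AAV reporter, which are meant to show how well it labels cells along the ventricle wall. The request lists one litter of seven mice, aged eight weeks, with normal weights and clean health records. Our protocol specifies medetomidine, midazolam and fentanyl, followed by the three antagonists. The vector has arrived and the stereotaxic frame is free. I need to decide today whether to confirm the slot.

Does the anaesthetic give me any reason to postpone? It would if these mice were under about 48 hours old. At that age they can wake promptly after reversal and still die 12-24 hours later, so I would wait until 48-72 hours. But this litter is eight weeks old, and the combination is routine in adults. The neonatal restriction has no bearing on them. I'll confirm Thursday, dose by weight as approved, and provide the usual warming, postoperative checks and pain relief that will still work after naloxone.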